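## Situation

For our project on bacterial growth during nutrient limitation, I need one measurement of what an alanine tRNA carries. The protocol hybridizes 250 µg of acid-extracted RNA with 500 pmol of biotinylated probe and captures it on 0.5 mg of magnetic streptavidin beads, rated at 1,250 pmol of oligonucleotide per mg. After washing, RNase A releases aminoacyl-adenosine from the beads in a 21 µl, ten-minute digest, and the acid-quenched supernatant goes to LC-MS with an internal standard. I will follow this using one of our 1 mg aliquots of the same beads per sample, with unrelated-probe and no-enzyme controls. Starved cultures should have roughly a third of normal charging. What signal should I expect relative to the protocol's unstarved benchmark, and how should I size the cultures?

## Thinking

The tempting prediction is a third of the benchmark, but that assumes equal recovery, and your aliquot contains twice the protocol's beads.

Could that raise the signal? The original 0.5 mg holds 625 pmol, already enough for all 500 pmol of probe. Doubling it should capture little extra tRNA, so there is no reason to expect two thirds or to harvest fewer cells.

Could it lower the signal? Spare rated capacity rises sixfold, from 125 to 750 pmol, and twice the surface sits in the same 21 µl digest. The solid beads occupy only around a microlitre, so simple displacement is unlikely to matter much. However, the larger pellet retains more wash, and the extra exposed surface could bind RNase A or the released alanyl-adenosine. With only ten minutes for release of a product that hydrolyses readily, reduced recovery is a real risk, although I cannot calculate its size.

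Such a loss would look exactly like starvation. Your unrelated-probe and no-enzyme controls would be blank either way, and a standard added to the supernatant cannot report what stayed on the beads. You could therefore obtain a clean, weak peak and attribute a handling loss to low charging. Splitting the aliquot removes that difference at no cost.

Would tripling the RNA compensate for starvation? Not dependably, because the probe captures uncharged tRNA too. If your acid extract is mostly tRNA, 250 µg is about 10 nmol, and a species making up a few percent already approaches the amount of probe.

I would use 0.5 mg of beads, half an aliquot, with the protocol otherwise unchanged. Expect roughly a third of the benchmark, with moderate confidence, since starvation can also shift this tRNA's share of the RNA. Size the cultures from the RNA yield of a small starved harvest, allowing 250 µg per capture, or 750 µg for the sample and both controls. Aim for about 1 mg overall, which would mean 200 ml if you recover 5 µg per ml.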